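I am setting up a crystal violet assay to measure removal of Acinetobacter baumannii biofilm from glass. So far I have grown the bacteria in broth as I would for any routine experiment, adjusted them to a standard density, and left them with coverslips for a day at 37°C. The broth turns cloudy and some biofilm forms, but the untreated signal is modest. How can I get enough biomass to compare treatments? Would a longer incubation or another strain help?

Before trying either, grow your starter without shaking. Routine broth cultures are usually shaken, and it is natural to assume that dilution gives the cells a fresh start. In fact, their earlier conditions carry over, and static starters produce substantially more biofilm at 24 hours from the same initial OD. Quorum-sensing signals that build up in still cultures may prepare the cells to attach, but that explanation has not been directly tested.

1. Prepare low-salt LB with 1% tryptone, 0.5% yeast extract and 0.5% NaCl, and inoculate it from a fresh colony.
2. Leave it undisturbed at 37°C for about 24 hours. This is the step that matters most. Use the same vessel, volume and age every time, and report these along with the lack of agitation.
3. At harvest, mix and measure OD600. Multiply your final volume by 0.05 and divide by that OD to find how much starter you need. Make up the volume with fresh low-salt LB and use it promptly, with no shaken growth in between.
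4. Add 3 mL to each well of a 12-well plate and hold an 18 mm coverslip upright in each. Include medium-only blanks, and incubate at 37°C for 24 hours.
5. Apply any treatment, then dry the glass. Stain with 0.04% crystal violet for 20 minutes, wash, dissolve the dye in 33% acetic acid, and measure absorbance at 600 nm.

How much you will gain is less certain than the direction. For every strain, first run at least three independent cultures each way, matched for age and diluted to the same OD. Take the ratio of static to shaken signal after subtracting blanks, and make sure replicate variation is small relative to the removal you care about.

Then keep all treatment comparisons within one starter condition. Heavier staining does not establish viability or resistance to rinsing, and other surfaces or older biofilms need their own check.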